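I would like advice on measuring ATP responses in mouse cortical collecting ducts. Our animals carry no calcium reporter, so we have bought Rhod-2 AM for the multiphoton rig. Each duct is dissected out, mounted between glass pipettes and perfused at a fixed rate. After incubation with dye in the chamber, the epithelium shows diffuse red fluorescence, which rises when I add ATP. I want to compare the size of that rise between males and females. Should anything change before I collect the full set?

Carry on adding the dye to the chamber, and analyse the recordings in the ordinary way. Collecting ducts are hard to load when they lie inside a living kidney and Rhod-2 AM is injected beneath the capsule. Proximal tubules then take it up while the ducts remain nearly dark, probably because little dye reaches them, and micropuncture is needed. Your ducts have been dissected free, so the solution touches them directly. Such preparations load efficiently, and your diffuse staining agrees with that.

Wash out the dye and allow time for de-esterification. Leave out injured cells and any with punctate mitochondrial staining. Record a baseline as long as the ATP window, subtract background, and divide each cell's fluorescence by its resting value, taken between any spontaneous peaks. Use the same perfusion rate throughout, because faster flow can itself raise calcium, and include a vehicle addition. Finally, average the responses within each animal and compare the sexes with mice as the replicates.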